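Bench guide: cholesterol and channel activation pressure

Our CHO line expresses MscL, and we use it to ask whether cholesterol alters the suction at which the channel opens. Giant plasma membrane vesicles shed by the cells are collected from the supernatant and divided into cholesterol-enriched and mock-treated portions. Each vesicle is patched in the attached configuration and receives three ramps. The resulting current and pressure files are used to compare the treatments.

On whole CHO cells, early partial responses could hide a shift in sensitivity, probably because the cortex resists stretch. You would then repeat suction and compare full responses. Shed vesicles leave the assembled cortex behind, so follow the normal short protocol.

1. **Keep tip size, voltage and ramp speed constant.** Differences in these could be mistaken for an effect of cholesterol.
2. **Check that current returns to its resting level after release.** Exclude the sweep if it does not, since leak can imitate activation.
3. **Score the earliest valid ramp with treatment labels concealed.** Take the gauge pressure at the first channel opening, so that every vesicle is judged by one rule.
4. **Inspect the other two ramps for deterioration.** They provide quality control, and additional cycling would needlessly strain the seal.
5. **Include vesicles from cells without MscL.** These reveal any native currents.
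6. **Compare treatment means within each harvest, then across independent harvests.** Starting lipid composition varies between preparations, and pairing keeps that variation out of the treatment effect.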